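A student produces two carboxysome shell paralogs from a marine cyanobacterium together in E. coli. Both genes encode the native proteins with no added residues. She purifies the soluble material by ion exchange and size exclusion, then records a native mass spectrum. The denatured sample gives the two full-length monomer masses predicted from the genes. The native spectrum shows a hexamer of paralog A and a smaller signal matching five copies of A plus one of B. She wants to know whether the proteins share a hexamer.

**Question 1. Should she compare alternative construct designs before interpreting the spectrum?**

No. Such a comparison matters when co-assembly is detected through terminal tags, whose positions can affect protein integrity and signal strength. In Synechocystis, for example, CcmK4 tagged at its C-terminus seems to be proteolysed, and tagging CcmK3 and CcmK4 at the same end weakens detection. That is why His goes on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. This student's proteins have no added residues, so there is no tag position to choose. She can analyse the sample she has.

**Question 2. How should she establish that both proteins occupy one hexamer?**

She should follow the ordinary native mass spectrometry procedure. First, she assigns charge states and calculates the mass of each complex. Second, she compares those masses with M = (6 − n) × A + n × B, where A and B are the measured monomer masses and n is the number of B subunits. Third, she isolates one charge state of the species assigned to n = 1, using a window that excludes the homo-hexamer. Finally, she raises the collision energy until monomers are released and measures their masses.

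Release of both A and B from that isolated species confirms a mixed hexamer. The isolation matters most, because finding both monomers in the whole sample would also be consistent with two separate homo-hexamers that purified together.

**Question 3. What can she report if both monomers are released?**

She can report that the paralogs form a five-to-one hexamer when co-expressed in E. coli, alongside homo-hexamers of A. She should treat peak heights as only a rough guide to abundance, because purification and ionization can favour particular species. Whether the mixed hexamer enters the cyanobacterium's own shells remains a separate question.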